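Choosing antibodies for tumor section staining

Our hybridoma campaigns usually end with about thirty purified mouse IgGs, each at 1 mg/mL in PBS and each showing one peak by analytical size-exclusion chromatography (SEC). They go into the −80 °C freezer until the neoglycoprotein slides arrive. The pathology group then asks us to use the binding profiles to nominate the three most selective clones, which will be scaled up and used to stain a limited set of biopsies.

Add trehalose to every clone before it is frozen, and check for damage on the slides before ranking. IgG frozen in bare PBS can acquire selective-looking binding despite normal SEC, so the wrong clones could reach the biopsies.

1. Measure concentration, then refrigerate a portion and profile it early. This records binding before freezing.
2. Mix four volumes of antibody with one of 1 M trehalose, giving 0.2 M sugar and 0.8 mg/mL IgG. This limits damage but cannot be counted on to repair it.
3. Quickly freeze 20 µL portions for −80 °C storage, and thaw each once in water, because artifacts grow with cycling.
4. Purify and store an antibody against a known protein identically. Its glycan signals expose handling artifacts.
5. Inspect dinitrophenylated BSA and the Kdo trisaccharide, which attract freeze-damaged IgG. Set aside clones binding only such spots, and retest valued ones from fresh material.
6. Nominate clones supported by related glycans and an independent assay.

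Protection over months is unproven, so compare stored material with its early profile.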